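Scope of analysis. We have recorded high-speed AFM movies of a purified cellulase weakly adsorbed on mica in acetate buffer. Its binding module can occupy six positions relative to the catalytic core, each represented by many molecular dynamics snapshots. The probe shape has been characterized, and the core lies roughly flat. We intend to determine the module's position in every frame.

The customary choice, taking the best-correlated static template, can pick wrong positions because movement between scan lines roughens the outline and distracts the fit from the module. Knowing the probe and limiting tilt will not prevent this. We will instead generate images row by row, independently jittering the pose for each row strongly enough to span our observed roughness. These images, their labels and their clean counterparts will train a joint classifier and denoiser. Orientation will be fitted last, using only the assigned state's central structure and the denoised frame.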